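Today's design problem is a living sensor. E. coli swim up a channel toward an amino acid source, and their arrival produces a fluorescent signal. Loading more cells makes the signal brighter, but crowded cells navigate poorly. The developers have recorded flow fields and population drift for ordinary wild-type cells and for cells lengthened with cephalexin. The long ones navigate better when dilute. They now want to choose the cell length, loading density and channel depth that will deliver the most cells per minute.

It is tempting to multiply density by drift and pick the winner. However, the drug may have changed two properties. In E. coli that express Antigen 43, elongating with cephalexin can make cells far more prone to aggregate. You could therefore reject a useful shape because it happened to be sticky. Neither good dilute performance nor normalization excludes this, because adhesion grows with encounters.

Your first job is a settling or microscopy comparison of both lengths, at maximum loading and for the full operating time. Dispersed strains need no modification. Where Antigen 43 causes clumps, move both lengths into a mutant lacking its gene, flu. That mutant must pass two tests. Untreated, it should reproduce the parent's swirling and chemotaxis. Elongated, it should swim normally and remain dispersed.

Your second job is to map performance. Use several depths and volume fractions spanning about 0.0005 to 0.1. Count cells where you film, and confirm the gradient with a dye. At each loading, measure the motile fraction f and speed v₀. For long cells, differential dynamic microscopy gives a trustworthy speed only on its low-q plateau. Calculate drift/(f v₀²), and divide by the dilute result for that length to separate crowding from its head start.

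Your third job is to explain the losses. From the transformed velocity ṽ and field area A, calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). Its crowded peak at q* corresponds to vortices of size π/q*, and its rise above the dilute value measures collective strength. Plot normalized chemotaxis against that strength. Overlapping curves point to flow as the common cause.

Only now should you maximize cell number density times measured drift. Expect the chemotactic coefficient to be best around one percent by volume and to fall steeply beyond. Longer cells may swirl less and navigate better in deep channels, but support is limited, so verify that at your chosen depth.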